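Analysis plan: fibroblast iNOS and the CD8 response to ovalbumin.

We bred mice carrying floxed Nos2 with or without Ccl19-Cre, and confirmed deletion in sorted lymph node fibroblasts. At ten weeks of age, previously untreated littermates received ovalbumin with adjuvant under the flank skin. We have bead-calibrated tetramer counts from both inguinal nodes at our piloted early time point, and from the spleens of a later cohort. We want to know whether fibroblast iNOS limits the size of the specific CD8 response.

We will compare specific cell counts directly between genotypes.

That comparison can mislead when stromal deficiency is created by irradiating knockout hosts and giving them wild-type marrow. Irradiation combined with iNOS deficiency can stop inflamed nodes from trapping circulating lymphocytes, so that a shortage of precursors looks like weak expansion. Our deletion was obtained by breeding, and the animals had no treatment before immunization. The combination is absent, and the standard littermate analysis applies.

1. We will gate live, single, CD8-positive, tetramer-positive cells with genotype concealed. Samples will be excluded only for recorded technical failures, such as a missed injection or a lost node.

2. We will calculate absolute numbers as specific cell events divided by bead events, multiplied by beads added, and divided by the fraction of the sample stained. The two nodes will be summed to give one value per mouse.

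3. We will model log counts with genotype as the predictor, adjusting for sex and experimental day. Exponentiating the genotype coefficient and its 95% confidence limits, on the natural log scale, gives the fold difference between Cre-positive and Cre-negative mice.

4. We will report total cellularity and specific cell frequency as routine secondary outcomes, showing every animal.

5. We will apply the same model to the later spleen counts, because a difference in the nodes can fade as effectors leave.

Higher counts in Cre-positive mice will support the conclusion that iNOS in the targeted cells restrains the response. Lower counts will be read as a smaller response after deletion. An interval spanning one will be reported along with the effect sizes it leaves open. Conclusions will concern response size, since counts alone do not separate division from survival or migration.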